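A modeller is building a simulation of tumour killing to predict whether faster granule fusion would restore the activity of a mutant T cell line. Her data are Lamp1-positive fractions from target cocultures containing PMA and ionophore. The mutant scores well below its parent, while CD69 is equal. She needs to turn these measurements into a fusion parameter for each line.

Let B be the fraction responding to drugs alone, c the probability of productive integrin contact, and s the additional response given contact. The coculture signal is approximately L = B + cs.

The drugs bypass TCR signalling without ensuring contact, and neither CD69 nor centrosome polarisation measures c. Thus L − B = cs cannot distinguish poor grip from poor fusion.

Measure B without targets, then test conjugation, adhesion and pulling before lowering s. Otherwise, the predicted rescue may be spurious. Evidence differs among laboratories, so check that integrin blockade reduces L − B.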